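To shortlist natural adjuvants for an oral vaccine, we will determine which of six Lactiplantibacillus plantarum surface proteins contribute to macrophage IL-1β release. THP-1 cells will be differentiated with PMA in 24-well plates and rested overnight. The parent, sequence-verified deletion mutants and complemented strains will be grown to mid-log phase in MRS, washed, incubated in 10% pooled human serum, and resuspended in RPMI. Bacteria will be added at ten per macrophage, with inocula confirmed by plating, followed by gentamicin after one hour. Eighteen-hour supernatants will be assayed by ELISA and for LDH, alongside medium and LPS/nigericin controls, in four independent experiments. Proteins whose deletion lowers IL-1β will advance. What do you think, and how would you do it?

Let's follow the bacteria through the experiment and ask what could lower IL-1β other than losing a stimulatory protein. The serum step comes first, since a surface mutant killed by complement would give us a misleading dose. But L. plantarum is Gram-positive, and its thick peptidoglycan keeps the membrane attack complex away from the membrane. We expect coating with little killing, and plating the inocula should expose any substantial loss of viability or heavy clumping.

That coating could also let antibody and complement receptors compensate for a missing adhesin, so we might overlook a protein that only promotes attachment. More importantly, can we assume that the same serum gives the same uptake? Each mutant has a different surface. One may have lost an antibody target, while another exposes wall material that collects more complement. Our plates confirm ten bacteria offered per macrophage, but nothing tells us how many are eaten.

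Suppose a deletion halves the stimulus per bacterium but doubles ingestion. If IL-1β tracks load, we see no change and drop a protein we wanted. Another deletion might only reduce ingestion, and we would advance a protein with no stimulatory activity. The complemented strains would behave like the parent in both cases, and LDH and LPS/nigericin would raise no warning. We cannot assume that release does track load either, since surface contact can also trigger it, so we need a direct comparison.

Let's run each strain with and without serum, with parallel wells that we wash, lyse and plate after an hour of gentamicin, confirming that the outside bacteria are dead. Where intracellular counts differ, we vary the input around ten per cell and compare IL-1β at matched loads. A protein advances if its mutant shows a deficit there that complementation repairs. Equal release without an uptake measurement leaves its contribution unresolved.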